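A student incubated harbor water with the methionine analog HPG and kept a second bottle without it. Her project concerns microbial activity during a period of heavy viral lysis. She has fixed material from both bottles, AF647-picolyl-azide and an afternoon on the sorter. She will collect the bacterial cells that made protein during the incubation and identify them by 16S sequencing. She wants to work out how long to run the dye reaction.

Signal is roughly the number of HPG residues per particle, times the fraction clicked, times the brightness per dye. A virion contains little protein, so incomplete labeling can leave it in instrument noise. Sorting virions therefore calls for about six hours under argon with 0.1 µM dye.

Her targets, however, are cells. Their far greater protein content makes the first factor large, so even partial labeling usually clears the noise. She should run the usual 30-minute copper click reaction and gate against the identically treated no-HPG sample.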